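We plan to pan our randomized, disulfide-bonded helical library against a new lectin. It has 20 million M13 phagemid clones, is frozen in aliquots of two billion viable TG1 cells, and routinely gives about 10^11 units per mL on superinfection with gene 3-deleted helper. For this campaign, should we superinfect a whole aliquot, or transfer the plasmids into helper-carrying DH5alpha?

Losing diversity on thawing is little concern with an average of a hundred viable cells per clone.

A diverse pool made in cells that its particles can enter does bring another problem to mind. Some such libraries yield orders of magnitude less than their parent, perhaps because harmful variants spread among the producers. That can go unnoticed when the only yield you know belongs to the parent or empty vector. Your figure belongs to this very library, with the same host and helper, and it is as high as the alternative would be expected to give.

There is no demonstrated benefit in switching. Grow a whole aliquot to mid-log phase, superinfect and pan as usual.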